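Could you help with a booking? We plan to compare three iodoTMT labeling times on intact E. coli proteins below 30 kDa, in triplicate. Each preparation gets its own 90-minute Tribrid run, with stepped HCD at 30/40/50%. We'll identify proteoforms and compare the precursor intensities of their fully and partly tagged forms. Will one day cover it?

Whenever a single fragmentation scan is used on tagged molecules, I ask how many jobs it has to do. If two readouts need different energies, one can succeed while the other goes missing. Intact iodoTMT proteoforms sequence well at your settings but release reporters poorly, so a pooled experiment may quantify only about a quarter of its cysteine-containing identifications. That would upset a schedule.

It only matters, though, if the answer is read from reporters. Your preparations run separately, and you count tags by precursor mass and compare precursor intensities, both recorded before fragmentation. Your MS2 scans need only identify the proteoform. Every reporter could be absent and the comparison would stand.

Keep stepped HCD. Nine runs take 13.5 hours, so book the one day, which leaves room for loading and your usual blanks.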